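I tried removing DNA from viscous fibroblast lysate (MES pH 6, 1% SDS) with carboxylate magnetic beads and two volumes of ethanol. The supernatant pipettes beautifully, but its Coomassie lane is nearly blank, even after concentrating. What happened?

Your protein almost certainly bound to the beads along with the DNA. Two volumes of ethanol gives about 67%, and carboxylate beads in that much solvent are the conditions for SP3 protein capture. Capture is efficient even in pH 6 MES with 1% SDS, probably because ethanol aggregates denatured protein onto the beads despite both being negatively charged.

If you still have the beads, the sample is probably recoverable. Remove residual ethanol, resuspend them in buffer with 2% SDS, heat at 95 °C for 5 minutes and run some eluate beside an equivalent amount of starting lysate. A strong lane confirms the explanation. DNA will elute too, so the viscosity may return. If recovery is poor and this is for mass spectrometry, wash three times with 80% ethanol and digest what remains directly on the beads.

Next time, break up the DNA before adding any beads:

1. Sonication is my first choice because it works in your existing buffer. Try three to six 10 second probe pulses at low amplitude, cooling between them, until the lysate pipettes without strings. Keep the tip submerged to avoid foam, and avoid prolonged icing, which precipitates SDS.
2. Without a sonicator, pass the lysate about ten times through a 21 gauge needle and then a 25 gauge one. A shredder spin column is handier for small volumes.
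3. Benzonase suits large batches, but 1% SDS inactivates it. Dilute to 0.1% SDS or less, adjust to pH 8, add 2 mM magnesium chloride and incubate with about 250 U/mL for 30 minutes at room temperature. If you chose pH 6 to preserve thiol oxidation states, stay with shearing.

Afterwards, spin at 16,000 g for 10 minutes at room temperature and measure protein in the supernatant by BCA. The sheared lysate can go straight onto a gel or, still at pH 6, into SP3, where you keep the beads. Save every fraction until you've seen where the protein went.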